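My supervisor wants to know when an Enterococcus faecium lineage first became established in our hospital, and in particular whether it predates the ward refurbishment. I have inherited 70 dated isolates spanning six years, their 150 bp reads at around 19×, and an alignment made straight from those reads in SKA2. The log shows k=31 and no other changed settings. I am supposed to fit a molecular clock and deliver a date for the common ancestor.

First I must rebuild the alignment with a minimum k-mer count chosen from these reads. The inherited one used the default of 5, and at this depth it may contain fewer than half the real SNPs.

The reason is that 19× gives at best 19 × 120/150, or about 15×, in 31-mers. Rejecting those with a base below Q20 lowers that again, so genuine k-mers often miss the count by chance. A column then disappears unless most isolates retain it. With a published clock rate, too few substitutions would make the ancestor look too recent. If I estimated the rate myself, it would probably be too slow and the date poorly constrained.

I'll start with `ska cov` at k=31, including the weakest libraries. It describes the counts as w·Poisson(1) + (1−w)·Poisson(c), w being the share of errors and c the real coverage. I'll view each fit and its proposed cutoff, the first count where real k-mers prevail, and consider the dip in the histogram as a more sensitive option. I expect to land on 3.

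Next I'll give that `--min-count` to `ska build`, using the FASTQs, since the old file no longer holds the rejected k-mers. In `ska nk`, totals well under genome size will warn me of continuing dropout, and totals well over it of errors or contamination. Then I'll regenerate distances, review missing sites by pair, and carry alignments from neighbouring thresholds through the dating. If the date jumps across the refurbishment, I'll need mapping or deeper reads.

Could I just stretch the old branches? No, because the size of the loss is known mainly from simulation and mine may differ. I'll record depth and threshold beside the date, allowing for about one SNP in ten still missing and the odd spurious call. Repeats and variants within 15 bases of each other will stay blind spots.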